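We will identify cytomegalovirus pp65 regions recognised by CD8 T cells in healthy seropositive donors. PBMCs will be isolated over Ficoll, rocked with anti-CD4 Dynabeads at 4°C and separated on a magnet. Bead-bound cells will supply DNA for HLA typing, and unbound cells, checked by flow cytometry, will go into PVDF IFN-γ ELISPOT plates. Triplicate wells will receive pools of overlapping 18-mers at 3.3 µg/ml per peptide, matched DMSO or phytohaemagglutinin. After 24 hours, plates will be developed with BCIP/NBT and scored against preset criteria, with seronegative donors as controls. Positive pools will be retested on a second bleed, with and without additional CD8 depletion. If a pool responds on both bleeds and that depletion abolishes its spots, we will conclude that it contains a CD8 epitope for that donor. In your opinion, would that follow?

Peptide ELISPOT detects CD8 cells most directly with short peptides that fit class I molecules, whereas 18-mers generally need trimming. This matters because human monocytes carry some CD4, so the beads could remove useful presenting cells. However, their expression is low, B cells and T cells also present through class I, and extracellular peptidases can trim peptides during 24 hours. At roughly 1.6 µM per peptide, the typically abundant pp65 memory cells should be detectable. Inefficient processing would mainly hide epitopes, and the proposed conclusion concerns only positive pools.

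Long peptides also stimulate CD4 cells well, so residual helpers could produce spots. Flow cytometry checks for that contamination, and such cells would remain after CD8 depletion, making their response fail the stated test. Losing CD4 help is of little concern because memory CD8 cells release IFN-γ overnight without it. The plated cells are also the unbound fraction, so activation by attached beads is unlikely.

The depletion argument further assumes that CD8 marks only T cells, yet some natural killer cells express it, and cytomegalovirus reshapes that population. Seronegative controls would not entirely exclude their contribution. Still, CD8 is dim and present on only a subset of these cells, so a natural killer response should usually be reduced rather than abolished. A reproducible, pool-specific response that disappears is much better explained by CD8 T cells. General damage from the additional separation could also erase spots, but magnetic depletion is gentle and leaves class I presenting cells behind. Phytohaemagglutinin offers some check on function, although its signal will naturally fall once both major T cell subsets are gone.

The conclusion would follow with high confidence, and the work should go ahead as planned. The remaining risk of attributing spots to the wrong cell is small, and the claim is suitably limited to at least one CD8 epitope in that pool for that donor, without specifying its minimal sequence or restricting allele.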